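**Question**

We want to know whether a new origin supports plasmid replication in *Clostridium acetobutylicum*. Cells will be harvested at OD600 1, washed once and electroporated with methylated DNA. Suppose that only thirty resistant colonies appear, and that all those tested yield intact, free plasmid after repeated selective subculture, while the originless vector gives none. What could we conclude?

**Model answer**

Spontaneous resistance is the usual worry with so few colonies, but it cannot explain recovery of the plasmid.

The recipients came from a well-grown culture, and such cells may take up DNA poorly. That misleads when a conclusion rests on missing colonies or on their number. Harvesting a fivefold larger culture at OD600 0.2–0.25 and washing twice can give many more, although results vary among laboratories and anyone needing high yield should check the gain.

This question, though, asks only whether replication occurs. Poor uptake may well have reduced the count, but it cannot make a plasmid persist as a free molecule through many generations. We can conclude that the origin works in this host. The harvest at OD600 1 was adequate, and there is no need to repeat it with younger cells.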